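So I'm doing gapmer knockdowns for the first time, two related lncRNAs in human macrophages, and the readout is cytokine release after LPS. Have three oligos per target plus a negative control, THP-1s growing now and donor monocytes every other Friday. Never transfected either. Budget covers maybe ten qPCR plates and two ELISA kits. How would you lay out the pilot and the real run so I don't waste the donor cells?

I'd choose oligos in THP-1s, check delivery on one donor, then commit to the real run. Try free uptake first, since macrophages take up gapmers well and lipids can activate them.

- For THP-1s (four plates), differentiate with 25 ng/mL PMA for 48 hours and rest for a day. Test all six oligos and the control at 1 and 5 µM for 72 hours. Measure both lncRNAs, with and without LPS, to catch cross-knockdown. Keep two per target, aiming for 70% knockdown with good viability. If uptake fails, try 25 to 50 nM with RNAiMAX.
- For the donor pilot (one plate), differentiate for six days in 50 ng/mL M-CSF, then confirm knockdown. Use a few ELISA strips to find supernatant dilutions.
- For the real run (four plates, one spare), use four donors, each with four gapmers, the negative control and untreated cells. Seed about 100,000 cells per 96-well, add 10 ng/mL LPS or medium, and collect supernatant and RNA from the same wells at six hours.

Spend both kits on one cytokine, probably TNF or IL-6. Pooling replicate culture wells gives 48 samples, or 96 ELISA wells in duplicate, leaving room for standards and the pilot. Freeze supernatants and assay them together, comparing within donors. Trust an effect when both gapmers agree, and freeze spare monocytes from every delivery.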